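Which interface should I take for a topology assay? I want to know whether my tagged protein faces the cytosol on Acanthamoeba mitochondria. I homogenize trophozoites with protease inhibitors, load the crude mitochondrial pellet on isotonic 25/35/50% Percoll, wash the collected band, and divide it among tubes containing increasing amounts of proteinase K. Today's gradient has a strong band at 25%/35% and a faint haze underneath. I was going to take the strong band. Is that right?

Yes, take the band at 25%/35%, which is where undigested Acanthamoeba mitochondria normally settle.

The collection point needs rethinking when mitochondria meet protease before they enter the gradient. They can then sink to 35%/50% while remaining intact, probably because digestion cuts away buoyant scraps of other organelles. In your workflow, the enzyme goes in after the band has been collected, so it cannot have influenced the separation.

Puncture the tube wall with a syringe needle and draw off about 2 mL. Add 12 mL of isotonic buffer, pellet at 15,000 g for 10 minutes, and resuspend gently. Use inhibitor-free buffer for washing, because carryover could make an exposed protein appear protected.

Then run your dose series as planned, including a tube without enzyme and another with enzyme plus detergent. Stop the reactions on ice with PMSF, and blot for your tag alongside surface and intermembrane-space markers. If the tag disappears while the intermembrane-space marker survives, that supports a tag facing the cytosol.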